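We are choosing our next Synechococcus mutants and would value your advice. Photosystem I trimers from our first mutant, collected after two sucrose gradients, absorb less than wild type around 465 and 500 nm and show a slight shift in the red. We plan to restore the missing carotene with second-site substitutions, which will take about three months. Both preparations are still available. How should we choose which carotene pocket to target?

Photosystem I can retain unequal amounts of loose carotenoid after two gradients, so your mutant may have no empty pocket to repair. Before designing anything, put both preparations through fresh 10–30% sucrose gradients with 0.05% dodecyl maltoside. Recollect the trimers and compare chlorophyll-normalized mutant-minus-wild-type spectra from both stages. If the blue deficit goes while the red shift remains, it reflected loose pigment, and you should shelve the rescue. If it diminishes, spin again. Choose pockets only once it holds steady, exceeds wild-type scatter and is confirmed by pigment analysis or a structure.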